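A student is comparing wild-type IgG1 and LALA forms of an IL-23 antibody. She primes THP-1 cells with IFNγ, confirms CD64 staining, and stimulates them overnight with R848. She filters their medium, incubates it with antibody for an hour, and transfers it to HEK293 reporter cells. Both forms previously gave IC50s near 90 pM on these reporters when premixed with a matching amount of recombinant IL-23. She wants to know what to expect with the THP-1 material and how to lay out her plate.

**Question 1. Trace where the antibody first meets the cytokine. What IC50s does that predict?**

They meet in filtered medium, an hour before either reaches a reporter. She should therefore expect about 90 pM for both forms.

A different forecast is needed when CD64-positive producers secrete cytokine in the same well as the responding cells. Fresh, locally concentrated cytokine appears harder to neutralize, so a silenced antibody's IC50 can rise roughly tenfold, while wild-type IgG1 anchors to CD64 and stays near its soluble value. Her filter removes the producers. With no ongoing secretion and no CD64 to bind, the ordinary prediction stands.

**Question 2. How should she run and analyze the plate?**

She should perform a standard neutralization assay. First, she titrates the medium without antibody and confirms that her chosen dilution gives a strong signal below saturation. Next, she prepares ten threefold dilutions of each antibody from a final concentration of 9 nM, which is 100 times the expected IC50 and takes the series down to about 0.5 pM. She premixes these with one batch of medium for an hour, adds them to replicate reporter wells, and includes antibody-free, cytokine-free and isotype controls. After reading at the usual time, she fits four-parameter curves, checks the upper and lower plateaus, and averages log IC50s from independent runs. LALA needs no extra concentration range.

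**Question 3. If LALA looked much weaker, would the CD64 staining explain it?**

It would not, because the cells bearing that receptor never enter the assay plate. Antibodies with identical binding regions should perform alike here. She should check the stock concentration, look for aggregation or a dilution error, and repeat the curves beside recombinant IL-23. If the weakness now appears with both cytokine sources, the antibody preparation is the likely cause.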